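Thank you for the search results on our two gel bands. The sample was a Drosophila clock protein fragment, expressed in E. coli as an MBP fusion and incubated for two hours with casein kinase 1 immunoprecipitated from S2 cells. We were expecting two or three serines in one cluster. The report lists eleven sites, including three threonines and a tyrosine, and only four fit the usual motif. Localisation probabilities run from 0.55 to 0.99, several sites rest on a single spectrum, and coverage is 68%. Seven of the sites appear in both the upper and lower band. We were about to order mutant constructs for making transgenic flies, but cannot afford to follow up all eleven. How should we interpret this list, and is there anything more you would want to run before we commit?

I would hold the fly order for one more experiment. The list probably contains a few preferred sites, plus minor ones from the long incubation and some misassigned positions. Some sites may also predate the reaction, because E. coli's own kinases can phosphorylate a recombinant protein on serine, threonine and tyrosine. Mass spectrometry detects trace phosphorylation, so eleven identifications need not mean eleven important sites.

For now, prioritise sites with localisation above about 0.9 and several spectra, and treat those below 0.75 as somewhere on that peptide. The tyrosine is most suspect, especially if a serine or threonine is nearby. Don't reject sites on motif alone, because CK1 uses noncanonical sites in clock proteins and can prime its own subsequent phosphorylation. The four sites not shared between bands are interesting if confined to the upper one, although absence may simply reflect sampling. The lower band is itself phosphorylated, so it cannot serve as your baseline.

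I would proceed in this order:

1. Recheck the existing data. Inspect the doubtful spectra, exclude any sites in MBP or the linker, and compare each phosphopeptide's intensity relative to its unmodified form between bands. Check whether your expected cluster lies in the missing 32%, since multiply phosphorylated peptides are easily lost.
2. Repeat with one batch of substrate, sampling before adding kinase and at 10, 30 and 120 minutes, alongside a kinase-dead or mock immunoprecipitate. Early sites that need active CK1 are your best candidates. Sites already in the untreated protein came from the bacteria, while those that rise in the control suggest a copurifying kinase. Recombinant CK1 is a useful cross-check.
3. Submit an early and a late sample with the control and the untreated protein, ideally in duplicate. Credit CK1 only with sites that appear or increase relative to both. Add a second protease, such as chymotrypsin or GluC, for coverage, and use EThcD if available to resolve neighbouring sites.
4. Make alanine mutants of the cluster and the best one or two other candidates in the bacterial construct. Compare them with and without CK1 on a Phos-tag gel, with a lambda phosphatase lane to confirm that the shift is phosphorylation.

Then confirm the leading sites on full-length protein in S2 cells and order two or three mutants plus wild type, all at the same attP site. If positions remain ambiguous, mutate the whole cluster first.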